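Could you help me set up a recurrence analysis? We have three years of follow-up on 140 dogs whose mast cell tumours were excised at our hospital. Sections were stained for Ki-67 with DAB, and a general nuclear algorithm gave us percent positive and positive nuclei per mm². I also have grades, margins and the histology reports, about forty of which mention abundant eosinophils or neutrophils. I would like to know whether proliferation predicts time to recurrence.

Those forty granulocyte-rich tumours need attention before you fit anything. Granulocytes often stain faintly and nonspecifically, and your algorithm will accept them as positive. Since most mast cell tumours proliferate slowly, this can outweigh any dilution, and your model could mistake inflammation for proliferation. Your density column contains the same false positives.

1. Outline each tumour without ulcers, adnexa, large vessels or lymphoid aggregates.
2. Flag scores as unreliable where inflammatory cells exceed 10% of tumour cells.
3. Measure mean DAB in each nuclear centre. With 0 darkest and 255 lightest, start with strong below 70, moderate 70–120 and weak 120–170.
4. Tune these limits on inflamed slides until granulocytes miss the strong class and clearly labelled tumour nuclei stay in it. Check against manual counts and across staining runs.
5. Use strong nuclei per mm² as a continuous predictor in your Cox model, then refit without the flagged cases.

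Retain percent positive and all class counts, since paler cycling cells are omitted. Treat the prognostic result as exploratory. Confirming that strong nuclei are neoplastic requires KIT/Ki-67 double labelling.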